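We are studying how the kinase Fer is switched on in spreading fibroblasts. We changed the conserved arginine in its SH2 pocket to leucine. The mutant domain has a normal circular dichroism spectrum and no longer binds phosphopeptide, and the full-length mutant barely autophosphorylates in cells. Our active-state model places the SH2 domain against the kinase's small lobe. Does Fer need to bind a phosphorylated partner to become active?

These data arise through two possible routes. Removing the arginine empties the pocket, and it may also disturb the surface that activates the kinase. Write activity as A(occupancy, surface). Then:

Observed loss = A(bound, native) − A(empty, mutant).

Adding and subtracting A(empty, native) gives:

Observed loss = [A(bound, native) − A(empty, native)] + [A(empty, native) − A(empty, mutant)].

Only the first bracket measures the ligand's contribution. The second could account for none or all of the loss, and circular dichroism cannot bound it, because folded domains can have altered surfaces.

Both terms in that bracket are empty, so the control must compare ligand-free proteins. Record assigned ¹H-¹⁵N HSQC spectra of both ¹⁵N-labelled domains under identical conditions. Calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²] per residue. Mark vanished peaks, and shifts about two standard deviations above background, on the active-state model.

Changes restricted to the pocket support neglecting the second bracket. Changes reaching the kinase contact leave it unknown, although they do not prove damage. In that case, conclude only that Fer needs an intact pocket, and estimate the first bracket directly by adding phosphopeptide to purified wild-type enzyme.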